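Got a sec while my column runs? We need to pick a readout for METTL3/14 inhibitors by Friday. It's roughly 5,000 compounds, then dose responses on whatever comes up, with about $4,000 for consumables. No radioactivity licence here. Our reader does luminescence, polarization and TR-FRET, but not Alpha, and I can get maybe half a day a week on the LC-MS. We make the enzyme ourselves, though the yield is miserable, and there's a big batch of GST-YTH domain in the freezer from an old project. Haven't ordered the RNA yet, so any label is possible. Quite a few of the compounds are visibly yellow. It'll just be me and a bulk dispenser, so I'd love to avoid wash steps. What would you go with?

I'd go with TR-FRET, using your GST-YTH to detect methylated biotinylated RNA, with a europium or terbium anti-GST donor and a streptavidin acceptor. It needs no washes and only low nanomolar enzyme, and the delayed ratiometric read copes with yellow compounds better than fluorescein polarization. Around 8,000 low-volume wells should be feasible on your budget, but get a quote before Friday.

Order a short RNA with one consensus methylation site, plus its m6A version. Use mixtures of the two to check that the YTH is still active and detects 10 to 20% conversion. Then try 5 µL reactions with 1 to 10 nM enzyme, 100 nM RNA, 1 µM SAM and 0.01% Tween-20 for an hour. Stop with detection mix containing excess SAH, and look for Z′ above 0.5, with STM2457 as your reference inhibitor.

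Screen once at 10 µM, which is about 16 plates. Yellow compounds can still absorb the excitation light, so watch the donor channel and retest hits against methylated RNA without enzyme, which also catches YTH binders. Save the LC-MS for confirming the survivors.

If the YTH is dead, use MTase-Glo, though it may need more enzyme and requires a counterscreen against its coupling enzymes. If the quote is too high, YTH polarization with a red-labelled RNA is cheapest.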